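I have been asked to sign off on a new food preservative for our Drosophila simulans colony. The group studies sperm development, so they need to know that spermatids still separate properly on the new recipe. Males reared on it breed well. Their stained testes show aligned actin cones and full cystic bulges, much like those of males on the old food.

One testis can hold both successful and failed cysts, and cones can advance through either kind. These flies could therefore breed and stain well with something like half their cysts unseparated. That warning rests on sparse mutant evidence, so I need to see for myself whether it applies to a diet.

I will set a tolerance first, then book transmission electron microscopy on testis cross-sections from several two- to four-day-old males per recipe. Young cysts share cytoplasm anyway, so I want central ones with differentiated mitochondrial derivatives and a dark major derivative. Flies on the old food will show how many unfinished cysts slip through that filter.

Each cyst gets counted once and needs two answers. Does every spermatid have its own membrane? Has its excess cytoplasm gone? A wrapped cell can still carry large fingers of it.

I will approve the recipe only if both defective fractions, calculated per male, match the old food within my tolerance. Today I can vouch only for breeding and cone appearance.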